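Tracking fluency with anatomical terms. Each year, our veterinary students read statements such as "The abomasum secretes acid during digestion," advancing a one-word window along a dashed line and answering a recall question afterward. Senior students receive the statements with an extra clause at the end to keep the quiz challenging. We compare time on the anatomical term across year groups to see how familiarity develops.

1. Give every year group statements of equal total length. A trailing clause can reduce time on earlier, unaltered words by roughly one quarter, which would pass for expertise in seniors.
2. If the quiz needs toughening, extend everyone's statements and retest the juniors. Scoring only the shared term offers no protection, and greater memory demands need not slow readers down.
3. Before interpreting older records, randomize classmates to short or extended statements and compare their times on the terms. The effect's size is provisional and unverified for technical vocabulary.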